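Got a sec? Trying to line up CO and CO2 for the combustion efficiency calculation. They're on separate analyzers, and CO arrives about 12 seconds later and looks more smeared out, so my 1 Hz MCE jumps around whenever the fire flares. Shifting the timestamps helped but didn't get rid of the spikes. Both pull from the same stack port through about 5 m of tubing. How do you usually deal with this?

The usual fix is to smear the CO2 to match the CO. Shifting corrects the delay, but the CO channel still responds more slowly, so MCE reads too high as a flare starts and too low as it fades.

Run the CO2 through an exponential filter, where each new value is the previous filtered value plus a fraction of the gap to the current reading. At 1 Hz, that fraction is 1 - exp(-1/tau), with tau in seconds. Fit tau and the lag together, trying perhaps 1 to 15 seconds for tau. Expect the best lag to come out below 12 seconds, because the filter adds delay of its own.

The cleanest data for that fit come from switching a CO and CO2 mixture on and off at the probe tip a few times, with your normal flows and filters. For existing runs, use several sharp peaks, but don't tune until MCE is flat, since flares really do change it. If the CO edges look S-shaped, add a short Gaussian smoothing as well.

Check the CO analyzer's averaging setting too, as an internal filter may explain much of this. Five meters of 4 mm bore tubing takes only about 4 seconds to clear at 1 L/min, so a bypass pump mainly helps if your flow is low. If spikes survive the matching, see whether either analyzer is going over range during flares.

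Failing that, average both gases into 30 to 60 second bins before taking the ratio. Either way, subtract backgrounds and mask periods when excess CO2 is near zero. For whole burns or phases, calculate MCE from the integrated excess CO and CO2, weighted by stack flow if it varies. Those totals barely notice the smearing.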